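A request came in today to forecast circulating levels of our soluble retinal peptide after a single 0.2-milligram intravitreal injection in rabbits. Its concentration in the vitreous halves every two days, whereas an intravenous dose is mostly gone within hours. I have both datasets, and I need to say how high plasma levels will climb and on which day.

The tempting shortcut is to use vitreal loss as the absorption rate, which puts the maximum on day one. That suits some drugs, but a second, almost equally slow stage can delay even small molecules to 10–24 hours, and my peptide by days.

The evidence is sparse and uneven, so I'll test both possibilities. I'll simulate with and without a transit compartment feeding blood, varying its rate threefold around the vitreal rate. Sampling must be dense from hour one through day six, ending on day twelve. Those data will determine the transit rate while my independently measured rates stay fixed.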